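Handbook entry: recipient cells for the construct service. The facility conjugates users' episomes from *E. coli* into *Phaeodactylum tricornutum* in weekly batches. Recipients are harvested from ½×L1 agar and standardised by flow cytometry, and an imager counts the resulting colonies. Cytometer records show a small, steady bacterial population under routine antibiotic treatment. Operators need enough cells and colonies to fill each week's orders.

The bacterial count is low, so it gives no reason to keep recipients on plain agar.

1. Grow them on ½×L1 agar with 5% LB for four days, lit, at 18°C, because this approximately doubles the harvest.
2. Inspect them microscopically, because heavy contamination needs reducing first.
3. Mate at 5 × 10⁸ cells/mL. Expect approximately double the exconjugants per cell, a gain that standardising counts cannot supply.
4. Compare both media at matched density for each new strain, because the evidence is limited to one.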